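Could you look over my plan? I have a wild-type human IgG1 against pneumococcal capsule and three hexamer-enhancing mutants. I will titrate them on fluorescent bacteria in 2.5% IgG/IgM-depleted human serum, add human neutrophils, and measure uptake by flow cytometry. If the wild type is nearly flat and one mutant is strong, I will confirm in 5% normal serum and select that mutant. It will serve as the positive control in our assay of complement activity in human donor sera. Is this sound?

Yes, your plan is sound. A weak wild-type curve in dilute human serum can mislead when it is used to predict protection in mice. With one pneumococcal antibody, such a parent drives uptake in mouse serum and protects the animals, so the screen overstates the mutant's lead. Your antibody, however, will be a control for human donor sera. You are making no prediction across species, and human serum is the right material for studying human complement. Mouse serum and extra animal doses would answer nothing you need to know.

Opsonize the bacteria with twofold antibody dilutions in the depleted serum for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes at 37°C, and acquire the samples. Include no-antibody and irrelevant-IgG wells to define background, plus heat-inactivated serum to show that the signal depends on heat-labile activity, as a complement control should.

Describe the wild type as weak under these assay conditions. Confirm in 5% normal serum as you intended, and adopt the mutant that gives strong, reproducible uptake.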